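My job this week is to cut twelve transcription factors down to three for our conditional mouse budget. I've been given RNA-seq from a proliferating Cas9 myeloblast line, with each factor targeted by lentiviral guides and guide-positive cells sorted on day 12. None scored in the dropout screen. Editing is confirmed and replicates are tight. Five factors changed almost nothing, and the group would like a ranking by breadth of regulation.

Before ranking anything, I need all twelve resampled around day 4, with same-day controls. A broad response at days 3–5 can disappear by about day 7, whether through competition or compensation, so my five quiet factors might include the best candidate. Sorting, confirmed editing and the dropout screen cannot exclude that. Labs disagree about how common this is, so I'll compare early and late fold changes across guides in our line. I'll rank on reproducible early responses, and until then those five are marked inconclusive and stay eligible for mice.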